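Dual-energy CT aims to identify materials by comparing their absorption of two X-ray energies. According to my reading, software written for iodine misjudges calcium in large bodies, because it applies iodine's size correction to a substance that needs less.

Something comparable happens when one nucleic acid strand displaces another. Speeds predicted from DNA alone are roughly tenfold too high with the artificial partner PNA, probably in part because it grips harder. Both rules mistake one material's habits for universal ones.

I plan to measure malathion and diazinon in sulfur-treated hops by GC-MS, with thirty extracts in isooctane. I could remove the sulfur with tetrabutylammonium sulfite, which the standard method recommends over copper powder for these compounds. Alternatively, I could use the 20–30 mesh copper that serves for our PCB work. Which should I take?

The recommendation compares sulfite with something I won't be using, and an inherited ranking keeps its original contestants' traits. Powder is my iodine or DNA, although only the form changes here. I would probably overrate the copper losses and choose extra labour.

Coarse granules recover about 80–90% of these pesticides from solvent, and are overall at least as mild as sulfite. I'll try them first, activated with concentrated hydrochloric acid, rinsed three times each with water, methanol and dichloromethane, and left with the extract overnight in the fridge. Hops could differ, so triplicate spiked extracts must show similar recovery, with no sulfur peak, before I commit.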